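When testing Botrytis cinerea mutants impaired in detoxifying reactive oxygen species (ROS), it is natural to score virulence on detached tomato leaves. That assay can largely hide the defect. B05.10 deletion mutants lose little or no virulence there, yet show stronger defects on attached bean, Nicotiana benthamiana and Arabidopsis leaves, chiefly when they lack SOD1. A weaker oxidative burst in tomato is a possible explanation but isn't established, and detachment itself could be responsible.

No single host reveals everything. The ap1 mutant, which one might expect to infect normally, is attenuated on bean and N. benthamiana, and slightly on tomato, but not on Arabidopsis. Yet only Arabidopsis shows ap1sod1 to be weaker than sod1, an extra defect that ap1sod1cat2 lacks. Despite H2O2 sensitivity in culture, cat2 is unaffected on all four hosts and ccp1 is weakly affected at most. Don't assume these patterns hold for other cultivars, isolates or gene classes.

Test mutants and parent on all four hosts simultaneously, with three runs, five plants per host and at least three inoculations per plant and strain. Score lesions at 60 hours and fit a strain × host interaction. Use ungerminated conidia at 100,000/mL, since pregermination makes the parent more ROS-tolerant and shrinks the measurable effect of the Arabidopsis burst. On bean and tomato, apply 20 µL droplets in Gamborg's B5 with 25 mM glucose. For Arabidopsis, use B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, place spore-bearing water-agar plugs over 10 µL of the bean medium.

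On Arabidopsis, the RBOHD-dependent burst causes part of the defect of ap1sod1 and ap1sod1cat2. Comparing Col-0 with the activation-impaired RBOHD S39A/S339A/S343A line at 48 hours works to show this. Both mutants recover partially, forming lesions roughly one and a half to two times as often. The parent also benefits, so score lesion size and frequency, and ask whether your mutant gains more than the parent does. The sod1 and ap1 single mutants form larger lesions much as the parent does, while ccp1 and cat2 show no clear gain. A lack of extra rescue doesn't rule out a role for host ROS.

Before relying on detached tomato alone, inoculate the parent, your mutant and a sod1 control on attached and detached leaves of same-age tomato plants and on attached bean, using one spore batch and identical droplets. Keep the detached assay for that mutant if it shows the defect equally well. If a mutant looks normal on detached tomato, test attached leaves of several hosts before calling the gene dispensable.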